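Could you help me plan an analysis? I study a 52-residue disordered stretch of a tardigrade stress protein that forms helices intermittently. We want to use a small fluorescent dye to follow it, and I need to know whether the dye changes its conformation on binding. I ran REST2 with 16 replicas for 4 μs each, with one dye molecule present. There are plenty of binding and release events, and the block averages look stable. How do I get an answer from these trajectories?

Most people would begin by comparing dye-bound frames with the remaining frames. But those leftovers can be about 1 Å more expanded than the protein simulated alone, even with stable block averages, so a harmless dye could appear to compact it. One proposed reason is that ligands capture compact conformations, leaving an extended, poorly sampled remainder. The evidence is narrow, and your mismatch could differ in size or direction.

1. Above all, run the protein without dye (apo), using the same force field, box and 16-replica ladder for about 4 μs per replica. Until then, the dye's effect is undetermined.

2. Take the unscaled replica and count a frame as bound if any dye heavy atom is within about 6 Å of a protein heavy atom.

3. Calculate the change in radius of gyration, ΔRg = Rg(bound) − Rg(apo). Its error is √(SE_bound² + SE_apo²), with each term obtained by blocking. Compare all frames with apo for the net effect at your simulated concentration. A difference within error means no detectable change in mean size.

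4. Report Rg(unbound) − Rg(apo). It should vanish at full equilibrium in a large box. If it is comparable to the bound–unbound gap, that gap is no evidence of compaction. Independent repeats will show whether it persists.

5. Examine helicity even if ΔRg is zero, because the dye could favor compact helical states without moving the mean. For each six-residue window, let x be its RMSD from an ideal helix divided by 0.8 Å, and sum to get Sα = Σ(1 − x⁸)/(1 − x¹²). Plot F = −RT ln P(Rg, Sα) for apo and bound.

6. Set an Sα threshold just above the main apo minimum and an Rg threshold around the compact basin. Compare the compact helical populations with their errors, then move both thresholds to test robustness.

Treat any shift as one force field's prediction until an experiment supports it.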